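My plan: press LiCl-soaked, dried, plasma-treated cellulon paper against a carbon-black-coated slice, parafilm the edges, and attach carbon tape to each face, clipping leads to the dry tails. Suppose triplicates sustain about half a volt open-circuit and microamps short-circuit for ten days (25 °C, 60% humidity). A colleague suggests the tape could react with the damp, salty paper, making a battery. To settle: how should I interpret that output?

A battery needs something to oxidise at one electrode and something to reduce at the other. Damp LiCl provides an electrolyte, but no fuel: lithium ions cannot be reduced, nor chloride oxidised, spontaneously under these conditions. Ordinary carbon tape consists of carbon and adhesive, is essentially inert in near-neutral salt at room temperature, and is the same on both faces. Its surface groups could supply a transient, but each microamp sustained for ten days represents roughly 0.9 coulomb, or 9 micromoles of electrons. That is implausibly large for the small carbon area exposed by the adhesive.

Metal corrosion would be a more capable source, since roughly 0.1 mg of aluminium could supply that charge. It requires metal touching electrolyte, however, and the clips sit on dry tails outside the wrapped edges. Provided the tape is not a foil-cored variety, that route is absent.

The assembly does have another source of free energy. LiCl takes up water strongly at 60% humidity, while the carbon-black side holds much less and allows evaporation. This asymmetry drives water and ions along charged pore surfaces, and half a volt with microamp currents is plausible for such a device.

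The output is therefore best interpreted as moisture-driven generation arising from the water and ion gradients across the bilayer, and a tape battery is unlikely. Carbon contacts with dry connections are the appropriate precaution. The values should be reported as open-circuit voltage and short-circuit current over ten days at the stated conditions, with usable power being lower than their product.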